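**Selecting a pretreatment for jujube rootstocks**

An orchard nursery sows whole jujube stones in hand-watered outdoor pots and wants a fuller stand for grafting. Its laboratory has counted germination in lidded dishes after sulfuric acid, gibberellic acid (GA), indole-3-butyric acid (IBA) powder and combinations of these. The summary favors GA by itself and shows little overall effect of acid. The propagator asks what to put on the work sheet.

Germination in a lidded dish reflects continuous contact with moisture and with whatever was applied to the seed. A pot drains and dries. GA may wash out before passing through an unscarified stone, and IBA powder may cause less mold than it does on wet paper. The laboratory favorite can therefore fail outdoors while a low-ranked combination does well. These explanations are untested, and the reversal should not be assumed for jujube, so settle it as follows.

1. **Reread the counts.** Use them to set doses. Look at acid with and without IBA separately, since opposite effects cancel in a summary.
2. **Keep six groups.** Prepare untreated stones, acid only, GA only, IBA only, acid with GA, and acid with both hormones. Retain the last even if it did badly. Around 70 stones each will show large differences.
3. **Calibrate the acid.** Try several exposure times on spare stones and cut them open, looking for a thinned wall and an undamaged seed. Use a fume hood and acid-resistant protection.
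4. **Treat in order.** Acid comes first because it would break down the hormones. Neutralize, wash and dry the stones, give the GA soak, then drain and dry again. Finish with IBA so that it stays on.
5. **Sow as you would the crop.** This matters most. Use the usual pots, mix, yard and watering, with the groups randomly placed.
6. **Follow emergence for at least two months.** Analyze living seedlings out of stones sown with a binomial model. If you include the laboratory counts, add a treatment-by-setting interaction.

Put the best pot treatment on the work sheet, even if it proves to be a single step. Should the crop have to go in sooner, rely on soil-based experience with jujube and keep small comparison groups. If every group stays bare, check seed viability before blaming the treatments.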